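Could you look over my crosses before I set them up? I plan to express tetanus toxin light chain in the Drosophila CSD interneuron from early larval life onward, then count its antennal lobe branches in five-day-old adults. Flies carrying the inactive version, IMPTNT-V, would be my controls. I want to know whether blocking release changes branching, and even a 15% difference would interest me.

Add a cross carrying only your driver and reporter. Prolonged expression of the inactive toxin can slightly alter this neuron's branching, although the evidence is thin and the cause unknown. If your control moves the same way as the active toxin, the gap between them shrinks, and a real 15% change could go unnoticed. Keep the inactive line, rear all three genotypes together, and score them blind. Calculate confidence intervals for all three pairwise differences, and judge departure from normal branching against the reporter-only flies.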